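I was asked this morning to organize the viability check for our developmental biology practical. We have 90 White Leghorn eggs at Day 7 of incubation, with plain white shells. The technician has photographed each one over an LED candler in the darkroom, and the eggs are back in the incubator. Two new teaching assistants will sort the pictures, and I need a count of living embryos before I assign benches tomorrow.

The standard check is to look for vessels, so I only need to consider whether beginners will be able to see them. That becomes a problem when pigment or spots hide fine detail in a photograph. Living embryos then get called dead, and the sharpness of the air-cell border is a better guide. These shells are plain white, and at Day 7 a chick's vessels show clearly through them. The ordinary poultry rule is right here.

I will give the assistants a labeled example of each category. A branching red network around a dark embryo counts as alive. A blood ring, or an embryo whose vessels have collapsed, counts as dead. A clear egg with only a faint yolk shadow is infertile or died very early. Any picture that is out of focus gets retaken.

They can score independently, and the technician can candle disputed eggs and proposed discards by hand, watching for embryo movement as well. Then I will total the living eggs and assign the benches.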